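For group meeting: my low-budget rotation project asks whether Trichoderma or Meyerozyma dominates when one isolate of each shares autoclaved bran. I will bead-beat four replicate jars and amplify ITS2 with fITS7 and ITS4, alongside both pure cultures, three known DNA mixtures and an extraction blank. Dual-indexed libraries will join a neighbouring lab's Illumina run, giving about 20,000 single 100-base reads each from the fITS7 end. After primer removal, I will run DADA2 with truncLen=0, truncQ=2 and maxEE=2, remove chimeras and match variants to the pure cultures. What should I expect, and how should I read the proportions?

Our first worry might be that the reads are too short, since fITS7 sits in the conserved 5.8S gene. Removing the primer leaves about 80 bases, mostly 5.8S with perhaps twenty or so of ITS2. That would be poor for identifying unknown species, but we only have to separate a filamentous fungus from a distantly related yeast. They should differ at several positions even there, and our pure cultures will show this directly.

Could either disappear during processing? With single reads we have no merging step to fail, and both amplicons are too long for us to read into the opposite primer. Setting truncLen=0 avoids discarding trimmed reads for missing a fixed length, while truncQ=2 and maxEE=2 should pass most reads this short. Any plant or fungal DNA surviving in the autoclaved bran should be scarce after colonisation and is unlikely to match our isolates. Dual indexing limits strays from the neighbouring libraries, and the blank and pure cultures will indicate the background.

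The proportions could still be skewed by ribosomal copy number and amplification efficiency, possibly severalfold, but our three known mixtures measure those effects together. They cannot capture differences in cell breakage or DNA content between hyphae, spores and yeast cells. Bead-beating should reduce the former, while the latter means we are measuring dominance in recovered DNA, which need not equal biomass. At 20,000 reads, counting noise will probably be trivial beside variation among jars.

So we go ahead as planned, expecting two main variants, perhaps with minor ones also present in the pure cultures. We read each jar's share of assigned reads against the known mixtures and report all four values. A large, consistent majority supports dominance in that sense, while a near-even split or disagreement among jars means we have no clear winner.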